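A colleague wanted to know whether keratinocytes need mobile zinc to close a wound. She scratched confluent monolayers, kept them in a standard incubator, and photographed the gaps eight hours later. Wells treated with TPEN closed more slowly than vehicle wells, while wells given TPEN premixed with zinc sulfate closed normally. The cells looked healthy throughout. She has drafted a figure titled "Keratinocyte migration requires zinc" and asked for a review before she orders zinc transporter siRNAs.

Most people would start with this zinc rescue, but it would also succeed if migration depended on copper. TPEN binds Cu(II) about 100,000 times more tightly than zinc. Although cells hold their copper tightly as Cu(I), oxygen converts any that TPEN picks up to Cu(II), trapping it and drawing more away. Zinc leaves TPEN slowly, so premixing blocks this capture too. Her rescue shows only that the chelator must be unoccupied.

She should test copper directly before ordering anything.

1. The essential experiment has four groups scratched together: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 enters cells and binds Cu(I) selectively. Bathocuproine disulfonate stays outside and cannot replace it.
2. She should set the doses beforehand with an eight-hour viability pilot that includes the loaded complex. In fibroblasts, 10 µM PSP-2 for five hours can be expected to remove about half the copper, but keratinocytes need their own titration.
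3. Leftover wells can hold additional doses or zinc-loaded TPEN.
4. If she can grow enough cells, she should measure copper, zinc, iron and manganese by inductively coupled plasma mass spectrometry.

If PSP-2 slows closure and its loaded form does not, copper is implicated and she cannot assign the TPEN effect to zinc, although zinc might still contribute. If only TPEN slows closure even though PSP-2 measurably lowers copper, zinc becomes more plausible. TPEN can also remove manganese and iron, so that is the time for her siRNAs or for zinc imaging. If the loaded chelators still slow closure, she should suspect an action unrelated to metal removal.

The role of oxygen is established in buffer rather than in keratinocytes, and capture should weaken under hypoxia or high free zinc. In her incubator, she should assume it can happen and let the metal measurements show whether copper falls.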